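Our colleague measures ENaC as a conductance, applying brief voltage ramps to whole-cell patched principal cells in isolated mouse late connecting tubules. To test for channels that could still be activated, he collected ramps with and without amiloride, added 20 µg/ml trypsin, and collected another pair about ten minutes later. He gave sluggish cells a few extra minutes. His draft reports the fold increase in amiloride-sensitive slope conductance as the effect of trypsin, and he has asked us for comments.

Read every cell three minutes after the switch, and subtract the change that mock-treated cells show at that same moment. Conductance is calculated from current, so ramps inherit its behavior. By ten minutes, the trypsin response has usually passed its peak at 3–5 minutes and is waning. The late connecting tubule also gains current without any enzyme, so extra waiting can make a sluggish cell look responsive.

For the repeat, alternate washout and reapplication of 4 µM amiloride in two-minute cycles, and verify full washout. Take ramps just before reapplication and during block, and call the difference in slopes G. After two baseline cycles, introduce trypsin into both lines at zero. Calculate G(+3)/G(−1), with times in minutes, then subtract the average of that ratio in separate, matching cells given a trypsin-free exchange.

Continue past five minutes and overlay the two groups. Proteolytic activation should pull away quickly from the slow control rise. Show absolute values too, since small baselines make ratios noisy. The schedule has not been tested against plateau readings, and he should locate his own peak in pilots before fixing it.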